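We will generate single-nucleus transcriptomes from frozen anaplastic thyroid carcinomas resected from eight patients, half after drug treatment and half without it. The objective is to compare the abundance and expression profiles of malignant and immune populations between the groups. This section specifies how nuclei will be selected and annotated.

Conventional processing excludes nuclei above 5% mitochondrial UMIs, which here could eliminate much of the cancer. In a subset of these tumors, a high-mitochondrial cluster accounts for most nuclei and contains both microenvironment cells and presumably malignant epithelial-derived cells.

Our limit will therefore be 50% in both groups. This value is chosen because it preserves the cluster, and its performance relative to lower limits remains unmeasured.

Eligible tissue will have an RNA integrity number of 7 or higher. Ambient correction, doublet removal and gene and count thresholds will follow standard practice. Clustering will follow SCTransform regression of mitochondrial content.

Any high-mitochondrial cluster will be subclustered. Lineage calls will require several concordant markers, to guard against ambient thyroglobulin and the resemblance between anaplastic cells and fibroblasts. Exclusion as debris will require low gene detection, low intronic content and absence of a clear lineage together.

Because cell death is only one candidate explanation, the retained nuclei will be designated high-mitochondrial. They will enter all abundance and expression comparisons.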